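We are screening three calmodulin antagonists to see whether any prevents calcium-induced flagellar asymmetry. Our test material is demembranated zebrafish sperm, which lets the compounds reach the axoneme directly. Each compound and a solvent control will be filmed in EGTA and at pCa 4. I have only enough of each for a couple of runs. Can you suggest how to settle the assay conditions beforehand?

Most people would first tune for vigorous beating in EGTA, then add calcium. That favours high ATP, which accelerates flagella but reactivates fewer, especially at pCa 4. There, 150–200 µM can immobilize even your solvent control. Instead, use solvent-only samples to try 50, 100, 150 and 200 µM ATP with and without calcium, always adding 50 µM ADP to reduce scatter in frequency. Run the entire screen at whatever level leaves the most cells beating steadily in calcium, regardless of speed. Expect about 50 µM, but trust your own counts, because evidence for the threshold is sparse.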